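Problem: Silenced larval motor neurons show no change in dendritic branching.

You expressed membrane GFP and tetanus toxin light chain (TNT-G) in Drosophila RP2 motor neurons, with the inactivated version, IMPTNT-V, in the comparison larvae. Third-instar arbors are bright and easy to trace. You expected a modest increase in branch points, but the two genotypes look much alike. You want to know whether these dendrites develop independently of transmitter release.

Your comparison larvae may have changed too. IMPTNT-V can slightly alter branching, possibly through leftover activity, and so mask a small effect. Evidence comes from one cell type, so check RP2 directly.

Repeat the crosses, adding larvae with only the driver and GFP in the same background. Calculate three differences with confidence intervals: TNT-G minus GFP-only, IMPTNT-V minus GFP-only, and TNT-G minus IMPTNT-V. If IMPTNT-V falls between the other groups, your original comparison may understate the effect. Trust it as a baseline only if the second interval excludes any shift that matters.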